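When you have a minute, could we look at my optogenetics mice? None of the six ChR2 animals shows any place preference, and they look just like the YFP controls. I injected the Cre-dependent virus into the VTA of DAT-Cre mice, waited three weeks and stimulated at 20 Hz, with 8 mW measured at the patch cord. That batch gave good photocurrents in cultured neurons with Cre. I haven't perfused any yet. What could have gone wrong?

My best bet is that there's little ChR2 under the fibres. The cultures show that the virus works, but not that it expressed in these mice. In order, I'd suspect:

- The injections missed or expressed weakly. Check coordinates with dye (roughly AP −3.2, ML 0.5, DV −4.4 mm), then inject 500 nl at 100 nl/min, leave the needle for ten minutes and wait four to six weeks. Regenotype for Cre too.
- The light isn't reaching the cells. Tips should sit 0.2 to 0.5 mm above the VTA, and implants should transmit at least 80%, since your 8 mW was measured upstream.
- The pairing is too weak. Try a 20 to 30 minute real-time test with 5 to 10 ms pulses, checking the output during pulsing.

Perfuse two now, 90 minutes after stimulation, alongside a stimulated YFP control, and stain for the reporter, TH and c-Fos. Absent reporter points to injection or genotype, while labelled cells far from the tip mean placement. Good labelling and placement without c-Fos suggests poor light delivery, so save the implants and measure them. If all three look right, try nose-poke self-stimulation, then slice recordings if that fails.

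Keep the other four and retest at six weeks, as they may just need longer.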